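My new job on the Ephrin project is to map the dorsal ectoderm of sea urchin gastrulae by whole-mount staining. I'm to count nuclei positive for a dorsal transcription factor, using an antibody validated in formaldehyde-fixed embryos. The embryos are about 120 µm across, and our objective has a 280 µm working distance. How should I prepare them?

Reaching the far side would be the obvious concern, but the working distance comfortably exceeds an embryo's width.

What catches my attention is that I'll be reading a protein's distribution from fixed ectoderm. That goes wrong when the signal rides on something too fragile to survive processing. Ephrin is mostly on basal cytonemes, so routine formaldehyde or methanol leaves convincing cell bodies and loses those thin projections. To see them, I would fix for 20 minutes in PEM fixative.

Does any of my signal depend on such a structure? It doesn't, because I'm counting nuclei. They sit in the cell bodies, which routine fixation retains, and no cytoneme contains one. The antibody also tolerates formaldehyde.

I'll use our ordinary seawater formaldehyde, wash, stain with a DNA counterstain alongside the antibody, and count.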